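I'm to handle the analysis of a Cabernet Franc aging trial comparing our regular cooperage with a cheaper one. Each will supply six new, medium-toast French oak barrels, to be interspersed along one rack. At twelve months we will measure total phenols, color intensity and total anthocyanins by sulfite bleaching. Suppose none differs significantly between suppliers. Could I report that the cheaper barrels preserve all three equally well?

A null result is only as informative as the measurement is precise, and one of my three is a residual, found by deducting a part from a total. When the part accounts for most of the total, minor variations in either dominate what remains. I can't borrow confidence in a residual from steadier measurements made beside it.

After a year, scaled sulfite-resistant color will probably cancel enough of the total pigment color to have that effect. The cheaper barrels could cost us a quarter of our anthocyanins and still pass my test, and I would have mistaken an insensitive comparison for equality.

Within one cooperage, I should allow a coefficient of variation of 30–50% for this assay, roughly ten times that of phenols or color. At 37%, six barrels a side leave about ±48% on the difference. Detecting 15% with 80% power would take around 96 a side. So I could report close agreement in phenols and color if their intervals support it, but would have to call anthocyanins unresolved.

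Before requesting more barrels or giving up that endpoint, I'll have individual samples of similar aged wine run by both sulfite bleaching and HPLC, or by pH differential if HPLC is unavailable. Their 3–10% in other wines is thinly supported and unexplained, so I need our own figure. If it is near 10%, I'll change assays and ask for eight barrels per supplier.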